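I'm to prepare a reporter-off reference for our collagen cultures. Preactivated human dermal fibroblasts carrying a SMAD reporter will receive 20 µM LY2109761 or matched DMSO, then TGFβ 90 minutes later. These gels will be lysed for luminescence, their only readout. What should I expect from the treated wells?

A single large dose of a blocker makes me pause, since it may disturb a second process that feeds the measurement. Bafilomycin, given to stop lysosomes digesting a protein, probably also stalls that protein in the Golgi, disguising its normal destination.

My drug has a second action too. It suppresses collagen remodeling near 2 µM but induces it at 20 µM through MEK–ERK, even without TGFβ and in healthy cells. If I were scoring collagen, I'd need a titration and drug-only gels to avoid dismissing the receptor.

But I'm reading only the reporter, which is silenced at both doses. These gels may well remodel without changing my answer. I expect luminescence near baseline, and I'll use 20 µM as planned.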